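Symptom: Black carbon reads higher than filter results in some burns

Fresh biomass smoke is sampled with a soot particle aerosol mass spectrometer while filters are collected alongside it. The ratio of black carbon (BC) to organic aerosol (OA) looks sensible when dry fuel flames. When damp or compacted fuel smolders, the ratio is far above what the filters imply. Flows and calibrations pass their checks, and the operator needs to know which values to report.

Recalculate BC using only C₁⁺ through C₄⁺ for every burn. During smoldering, larger clusters can supply about nine tenths of the cluster signal, probably because the laser chars organics. Including them can inflate BC roughly tenfold. Stopping at C₅⁺ fails because that ion is the largest part of the excess. Neither laser-off subtraction nor improved fitting removes ions that the laser creates.

Fit at high resolution through C₂₅⁺, separating C₅⁺ from C₂H₄O₂⁺. Constrain C₁⁺ from C₃⁺ with the calibrant's ratio. Then use BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with nitrate-equivalent signals, a relative ionization efficiency (RIE) based on those four ions, and collection efficiency CE. Divide by OA from the same laser-on periods.

Suspect this fault when Σ(C₅–C₂₅)/Σ(C₁–C₂₅) nears 0.9 with prominent C₅⁺. Evidence for the fix is limited and covers only the ratio, so compare it with thermal-optical elemental and organic carbon as EC/(1.8 × OC), correcting OC for adsorbed vapor. Do not apply the cutoff unchecked to fullerene-rich soot, whose large clusters are real.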